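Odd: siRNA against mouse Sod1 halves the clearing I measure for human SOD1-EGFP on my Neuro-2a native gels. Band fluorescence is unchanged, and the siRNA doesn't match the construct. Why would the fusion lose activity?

The fusion probably hasn't lost activity. More likely, the clearing you measure includes endogenous mouse SOD1, and the siRNA is removing that share. Native gels separate by charge and shape as well as size, and on 7.5% Tris-glycine gels, SOD1-EGFP runs too close to mouse SOD1 for accurate densitometry. The mouse enzyme shows up only in the activity stain, which would explain the unchanged fluorescence.

Mouse and tagged human subunits can also form heterodimers that contribute activity to your box, although losing those should shift or redistribute the fluorescence.

Run untransfected and transfected cells, each with control and Sod1 siRNA, at equal protein. Image EGFP before staining and overlay the images. Clearing at the fusion's position in untransfected cells that fades with knockdown confirms overlap, whereas an extra fluorescent band that fades suggests heterodimers. Include a twofold dilution series, since half the clearing needn't mean half the activity.

For overlap, switch to SOD1-tdTomato for activity gels, as it separates well enough to quantify, and confirm the gap on your gels with an untransfected lane. EGFP is still fine for imaging and denaturing immunoblots. If you need to keep it here, try running longer or changing the acrylamide percentage, which shifts the larger fusion relative to the mouse enzyme. If they won't separate, capture the fusion on GFP beads and assay that, or work in Sod1 knockout cells. Only if the isolated fusion still loses activity would I check copper loading, which EGFP fluorescence doesn't report.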